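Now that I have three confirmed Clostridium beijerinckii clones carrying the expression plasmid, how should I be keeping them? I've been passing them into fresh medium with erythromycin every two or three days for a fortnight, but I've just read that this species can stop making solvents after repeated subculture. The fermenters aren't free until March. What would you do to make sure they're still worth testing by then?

Stop passaging and freeze all three now. Five to seven transfers can be enough for degeneration to begin, but your clones may well be fine, and you have time to check.

1. Go back to the earliest material you have for each clone, ideally the original plate or first culture. Grow it with your usual erythromycin concentration to mid-exponential phase, before acid builds up.
2. Mix with anaerobic glycerol to a final 15 to 20% and freeze about ten single-use vials per clone at −80 °C. Bank the parent and an empty-vector control too, and revive one vial of each after a week to check viability.
3. Make spores as a second stock, since they keep for years. Leave cultures on sporulation medium with selection for one to two weeks, look for phase-bright spores, then wash and store them in sterile water at 4 °C. Revive with ten minutes at 80 °C and plate on erythromycin, because some spores will have lost the plasmid.
4. Test the revived stocks now in bottles of P2 medium with 60 g/L glucose for 72 hours, alongside a low-passage parent. Measure solvents by GC or HPLC. Healthy cultures make butanol and their pH recovers after the initial drop, while degenerate ones accumulate acids and stall. Recheck the insert by PCR and sequencing.
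5. In March, start every run from a fresh vial, with only two or three seed steps, kept identical across strains.

If a clone makes little solvent, heat shock its spores and screen several colonies, since this selects against degenerate cells that no longer sporulate. If that fails, retransform a fresh parent and freeze immediately, so keep some plasmid DNA at −20 °C. Poor production in fresh transformants too, with a normal empty-vector control, would point to the construct itself.

Repeat the bottle test about a month before your slot, which leaves time to remake anything that disappoints.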